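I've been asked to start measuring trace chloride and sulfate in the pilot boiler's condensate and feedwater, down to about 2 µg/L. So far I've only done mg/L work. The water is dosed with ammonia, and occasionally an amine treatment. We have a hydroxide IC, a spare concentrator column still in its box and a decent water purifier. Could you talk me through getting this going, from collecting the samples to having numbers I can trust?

I'd use the concentrator and start by loading 10 mL, which should put 2 µg/L comfortably within reach. Contamination will be your main limit, so get the blanks right first.

Use fresh 18.2 MΩ·cm water, running the first litre or two to waste. Soak dedicated polypropylene or HDPE bottles in it overnight, twice, and store them full. Avoid glass, detergent and acid washing. Wear powder-free gloves, but keep them off wetted surfaces. Sample from a cooled, continuously flowing line, rinse three times, overflow and cap. Take a duplicate and a field blank, don't filter or acidify, and refrigerate, aiming to run within two days.

Check that the concentrator suits hydroxide eluent and your loading pressure, condition it as the manual says, and fit it in place of the loop. Load at 1 to 2 mL/min, opposite to the eluent flow, ideally pulling sample through so it never touches the pump. If you can't load reproducibly, a 1 mL direct injection is simpler and often sensitive enough. Use generated eluent with an anion trap if available, and a gradient starting weak enough to separate acetate and formate from chloride, and carbonate from sulfate.

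Run blanks until they're steady, ideally below 0.3 µg/L. Prepare 1, 2, 5, 10 and 20 µg/L standards daily by weight from a 1 mg/L intermediate, and load the same volume as for samples. Don't force the curve through zero, since the water contributes something.

Ammonia and amines mostly pass through, but the accompanying hydroxide and carbonate can displace chloride. Spike each water type with 5 µg/L, looking for 85 to 115% recovery, and confirm that doubling the volume doubles the area. Repeat during amine dosing. If either test fails, load less or add a well-rinsed hydrogen-form cation exchanger upstream.

Finally, run seven 2 µg/L replicates over several days, aiming for a standard deviation below 0.2 µg/L. Thereafter, include a blank and an independent check every ten samples.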